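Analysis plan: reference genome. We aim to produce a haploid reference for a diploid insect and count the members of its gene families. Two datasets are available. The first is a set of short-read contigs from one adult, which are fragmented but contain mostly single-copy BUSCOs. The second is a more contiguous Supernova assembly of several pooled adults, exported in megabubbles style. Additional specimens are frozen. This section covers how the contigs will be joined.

We will scaffold with one pseudo-haplotype from one individual, sequencing a frozen adult and keeping just one Supernova pseudohap2 file. The pooled megabubbles export contains alternative alleles that a scaffolder can insert as separate loci, leaving many or most complete BUSCOs falsely duplicated despite clean starting contigs.

Because the new guide may also retain allelic copies, we will first examine it for duplicated BUSCOs, regions at half the usual read depth, and length above a single-individual k-mer estimate. If these indicate haplotigs, we will run Purge Haplotigs and repeat the checks. BUSCO will be rerun after scaffolding.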